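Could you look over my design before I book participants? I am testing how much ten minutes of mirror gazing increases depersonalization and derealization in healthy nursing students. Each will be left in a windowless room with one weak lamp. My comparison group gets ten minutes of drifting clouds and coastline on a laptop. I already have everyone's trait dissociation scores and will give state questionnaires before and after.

Replace the clouds first. Under that lamp, passive viewing without company can make your average and high scorers feel detached too, concealing part of the mirror's effect.

Put a plain art history article on the laptop, keep the room, lamp and ten minutes, and say, "Please read this article until I ask you to stop." Analyze absorption on its own, since even reading can increase it. This control is promising but not well established, so inspect its depersonalization/derealization change at low, average and high trait scores. Any rise would make a null difference inconclusive.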